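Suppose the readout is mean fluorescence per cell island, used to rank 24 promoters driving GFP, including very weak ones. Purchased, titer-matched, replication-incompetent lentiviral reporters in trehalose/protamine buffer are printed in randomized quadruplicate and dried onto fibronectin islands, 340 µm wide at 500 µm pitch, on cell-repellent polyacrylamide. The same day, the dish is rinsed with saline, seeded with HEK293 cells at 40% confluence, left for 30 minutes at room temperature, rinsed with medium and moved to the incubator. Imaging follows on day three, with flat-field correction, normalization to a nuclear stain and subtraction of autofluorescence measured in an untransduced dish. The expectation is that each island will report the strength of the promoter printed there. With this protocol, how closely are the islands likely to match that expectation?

I need the GFP on each island to come from the virus printed there. Titer matching evens out the input, and although drying will cost infectivity, a shared buffer and envelope should make that loss broadly similar. Randomized replicates help with printing variation.

The virus is dried in trehalose, which dissolves as soon as the saline arrives. Some particles will stay bound through protamine and fibronectin, while others will enter liquid shared by the whole dish. The rinse removes many of those, but it also carries them over other islands, which are good places to stick. It cannot prevent further release afterward.

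Then the cells go in. For 30 minutes they settle among the spots, and any that pick up virus without attaching firmly can be moved by the second rinse. Particles released after that rinse stay in the medium. Can they cross the gap? It is only 160 µm. With a diffusion coefficient of a few square micrometers per second, a virion covers that in roughly an hour, even without convection, and it remains infectious for hours. Polyacrylamide stops cells from crawling across, but does nothing to stop virus passing overhead. Replication incompetence prevents a second round of infection, but these are the original particles.

Would a little transfer matter? Most of an island's virus may well be its own, but the signal is weighted by promoter strength. If just 1% of its integrations came from a promoter a hundred times stronger, its mean would roughly double. I don't know the actual transfer rate, but very weak promoters leave almost no tolerance for it.

None of the corrections removes this. Flat-fielding handles illumination, the nuclear stain handles cell number, and the untransduced dish contains no stray virus. Randomization spreads the contamination around without subtracting it, so quadruplicates could agree on a false floor.

I therefore expect strong promoters to rank roughly correctly, while weak ones risk being inflated, compressed together and reordered by their neighbors, probably with scattered bright cells on dim islands. Since the weak end is part of the goal, I would transduce each reporter in separate wells, where 24 promoters in quadruplicate need only 96 wells plus blanks, and take the ranking from those.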